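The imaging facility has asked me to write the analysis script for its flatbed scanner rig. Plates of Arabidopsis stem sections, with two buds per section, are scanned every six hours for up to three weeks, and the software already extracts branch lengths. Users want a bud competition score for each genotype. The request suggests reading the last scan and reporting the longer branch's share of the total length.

Each length in that last scan is accumulated growth, whenever it happened. Two buds extending side by side will give a share near one half. So will a winner that stalls while its formerly suppressed partner draws level. My script would label both as weak competition, and three weeks leaves plenty of room for the second history. I can't assume it is rare, since some lines do it often and its frequency in others is unknown.

So I need the whole image series. I'll keep sections where a bud passes about 2.5 mm/day, verify that cutoff against the curves, and output the percentage kept. For each section, I'll plot upper length against lower length, joined scan by scan. Diagonal traces get labeled simultaneous, axis-hugging ones dominant, and those that break sharply from an axis toward the diagonal sequential.

The proportions of those labels will head each genotype's report. Sequential sections will also get plots of lengths and share over time, to show the leader stalling and the share falling back. I'll present the last-scan score as a competition measure only where the traces show no such switch.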